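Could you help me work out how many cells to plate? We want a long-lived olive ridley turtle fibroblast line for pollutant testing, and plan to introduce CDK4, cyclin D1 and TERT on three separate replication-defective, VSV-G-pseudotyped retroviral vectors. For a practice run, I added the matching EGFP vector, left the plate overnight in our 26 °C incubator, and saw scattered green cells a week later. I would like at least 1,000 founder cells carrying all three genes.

Improve delivery before sizing the experiment. Your practice run probably understates what is possible, because mammalian retroviral vectors work poorly at 26 °C, and sea turtle fibroblasts can tolerate a warmer night.

With independent infection at efficiency p, you need about 1,000/p³ cells. If p is a third, that means 27,000 cells. Halving p multiplies the requirement by eight.

Repeat the EGFP run at biosafety level 2. At 40% confluence, give each well of a six-well plate 1 mL of filtered supernatant and 1 mL of complete medium, with 4–8 µg/mL polybrene. Incubate for 16 hours at 37 °C in humidified 5% CO₂, then change the medium and return to 26 °C.

A third is only a loosely supported planning figure, so include matched replicates at 26 and 30 °C, plus vector-free wells with and without polybrene at all three temperatures. Count on days three and seven, and take p from the condition yielding the most green, dividing cells. After the real transduction, confirm all three products by protein or activity assay and check karyotype and morphology.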